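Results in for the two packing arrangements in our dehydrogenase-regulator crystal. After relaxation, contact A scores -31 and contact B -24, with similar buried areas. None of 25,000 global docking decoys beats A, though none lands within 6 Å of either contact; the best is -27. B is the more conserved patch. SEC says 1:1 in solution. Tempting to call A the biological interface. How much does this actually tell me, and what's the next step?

It doesn't tell you enough to call A, and I'd lean slightly towards B if its conservation is convincing. Seven Rosetta units is modest evidence, since crystal contacts can pack very well and regulatory interfaces are often weak. The docking adds almost nothing: it never sampled either contact, and the decoys aren't comparable with relaxed crystal poses unless they had the same treatment. Short random-start searches stay near where they begin, so yours could just as easily have missed something deeper than A. SEC fits either arrangement, provided both give a 1:1 complex.

I'd spend a day on the structure first. Run PISA and EPPIC, and check that B isn't conserved for another reason, such as cofactor binding or the dehydrogenase's own oligomerization. Build the full oligomer, look for tags or buffer molecules propping up either contact, and ask which arrangement explains the regulation. Then see whether either recurs in homologous structures or in AlphaFold predictions without templates. Recurrence in an unrelated crystal form would be strong evidence.

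For a fairer energy comparison, relax each arrangement 20 times and run about 1,000 local docking decoys around each, refining your best global decoys the same way. That shows whether the gap exceeds the noise, though not whether A is the lowest-energy pose overall. Testing that needs a broader search, such as replica-exchange docking followed by the same refinement, but it wouldn't settle the biology, so I wouldn't do more global docking.

The deciding experiment is mutagenesis. Make two or three single mutants per contact, putting a charged or bulky residue in the middle of the interface, preferably on the regulator to leave catalysis alone. Pick positions that belong to only one contact, and confirm folding by thermal shift or CD. Measure binding by ITC or BLI, along with regulation of activity. A tenfold or greater loss at one patch, with little effect at the other, is your answer. SEC works as a first screen, but load near the lowest concentration at which the wild-type complex holds, or you may miss weakened binding.

If both sets matter, check the absolute mass by SEC-MALS, since 1:1 could be a 2:2 assembly using both contacts. If the mutants misbehave, use HDX-MS to map the interface, or SAXS if the two shapes differ enough.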